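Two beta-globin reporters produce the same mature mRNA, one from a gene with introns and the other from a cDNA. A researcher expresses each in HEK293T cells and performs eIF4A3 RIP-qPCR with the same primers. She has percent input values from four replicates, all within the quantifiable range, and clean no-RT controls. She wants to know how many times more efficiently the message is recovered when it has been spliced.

**When does an intronless reference mislead?** It can mislead when treated as unbound background, since eIF4A3 can bind intronless RNA. Findings differ across labs, so that use requires checking by control IP and depletion.

**Does that concern apply here?** It does not. She is asking what splicing adds, so any binding to the cDNA-derived message belongs in her baseline.

**What should she calculate?** She should divide spliced percent input by intronless percent input, average the log ratios across replicates, and report the fold preference for spliced RNA.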